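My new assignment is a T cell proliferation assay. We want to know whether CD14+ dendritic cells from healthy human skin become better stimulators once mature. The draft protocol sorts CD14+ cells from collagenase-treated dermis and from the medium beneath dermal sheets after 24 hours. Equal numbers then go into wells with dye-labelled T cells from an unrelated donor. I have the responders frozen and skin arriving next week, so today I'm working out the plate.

Equal numbers only help if I'm counting the same kind of cell. Even with autofluorescent cells gone, my fresh CD14+ fraction will mix CD1c+ dendritic cells with CD1c− macrophages. Those macrophages carry little CCR7 and don't tend to leave the sheet, so the medium gives me almost entirely the dendritic kind. If half the fresh fraction were macrophages, my mature wells would get twice as many dendritic cells, and I could mistake that dose difference for greater potency.

**So every well in the main comparison gets CD14+CD1c+ stimulators, whichever way they were isolated.** I mustn't put CD1c in the dump channel to clear out cDC2, or I'll throw away the very cells that migrate. I can recognise cDC2 by their lack of CD14.

First I'll make sure our type IV collagenase preserves the epitopes. At the sorter I'll go through viability, singlets, CD45+HLA-DR+ and CD3−CD19−, then exclude autofluorescence and XCR1, and finally draw the double-positive gate. Each preparation needs its own fluorescence-minus-one controls. CD1c slips somewhat in culture, so dim positives count.

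The fresh CD14+CD1c− cells can have separate wells as my macrophage comparator. Targets will be few, which makes next week's skin a yield pilot.

For identity, I expect fresh targets to be bright for CLEC5A, negative for surface DC-SIGN and weaker for Siglec-1 than the macrophages. Lectins change with emigration, so I won't sort on them. CD80 and CD86 will be my ungated maturation readouts, and absent CD83 won't alarm me.

How far can I trust the split? It rests on little evidence, and other labs don't all agree. I'll digest the used sheets, expecting CD1c− cells there and few in the medium. I'll also culture both fresh subsets separately for a day and restain for CD1c. Even if that holds, digestion may partly activate my baseline, and any gain could include other effects of culture.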